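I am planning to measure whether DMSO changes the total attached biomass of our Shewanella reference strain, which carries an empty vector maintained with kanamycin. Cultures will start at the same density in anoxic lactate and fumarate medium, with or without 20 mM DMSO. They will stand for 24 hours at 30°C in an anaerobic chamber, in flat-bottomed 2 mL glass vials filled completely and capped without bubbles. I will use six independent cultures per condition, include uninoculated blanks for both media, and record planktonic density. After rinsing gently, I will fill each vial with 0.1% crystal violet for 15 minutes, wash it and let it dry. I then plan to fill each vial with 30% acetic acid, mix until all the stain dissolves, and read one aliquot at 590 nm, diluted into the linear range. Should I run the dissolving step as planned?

Because you want total attached biomass, the dissolving step has to collect stain from wherever the cells have settled. DMSO gives Shewanella another electron acceptor, and it could change where they attach as well as how many do. More growth on the floor might come with less on the walls, for example, and a small volume of solvent covering only the bottom would mistake that shift for an increase. You are filling the vial with both stain and acetic acid, so the floor and walls all contribute. Once the solution is mixed, one aliquot represents their sum.

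A ring at an air surface is not a concern, since the vials are full, free of bubbles and anoxic. The underside of the cap does touch the culture, but it is a small share of the wetted area, and your measurement is naturally one of attachment to the glass. Identical vials filled to the same level also give equal extraction volumes, so their absorbances can be compared directly.

Could the chemistry favour one condition? DMSO dissolves crystal violet, but it starts at only about 0.14 percent by volume and is rinsed away before staining. Dye held by the glass or by deposits from the medium is covered by your separate blanks. Thirty percent acetic acid is a suitable solvent, you are mixing until the stain is gone, and dilution deals with readings that are too high. Using the full volume costs some sensitivity, but nothing here suggests a faint signal, and using less would risk leaving stain on the upper walls.

DMSO might also increase overall growth while encouraging cells to detach. That would affect the explanation of your result, but the extract would still report the stainable material left attached, and your planktonic readings will help you interpret it. Six independent cultures will show how much variation rinsing and growth introduce.

Yes, run the dissolving step as planned. I am confident that it suits your comparison, and I see no reason to add anything.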